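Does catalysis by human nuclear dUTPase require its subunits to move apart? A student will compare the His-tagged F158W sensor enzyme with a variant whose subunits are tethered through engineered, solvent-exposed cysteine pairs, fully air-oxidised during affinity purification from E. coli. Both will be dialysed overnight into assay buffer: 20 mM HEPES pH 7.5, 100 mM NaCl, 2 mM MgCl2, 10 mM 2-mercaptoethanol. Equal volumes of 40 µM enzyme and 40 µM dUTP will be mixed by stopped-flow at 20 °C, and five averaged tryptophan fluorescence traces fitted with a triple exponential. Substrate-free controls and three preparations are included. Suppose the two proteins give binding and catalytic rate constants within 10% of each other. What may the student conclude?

Let's start with what reaches the stopped-flow cell. The comparison needs the tethers to be intact, but they are exposed disulfides, and we have just dialysed them overnight against 10 mM 2-mercaptoethanol. That is 250 times the enzyme concentration, and the reservoir keeps replenishing it, so the reductant won't run out.

Now we can put the rates side by side. Thiol exchange with an accessible disulfide at pH 7.5 runs at very roughly 0.1 to 1 per molar per second. At 10 mM, that gives a half-life of about one to ten minutes, against some sixteen hours of dialysis. Even if cold and local structure slow it thirtyfold, we get through several half-lives at least.

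Could the bonds re-form, since the trimer holds the cysteines close together? If air has generated roughly 10 to 100 µM oxidised mercaptoethanol, the thiol concentration squared divided by the disulfide concentration is about 1 to 10 M. Our cysteines need an effective concentration above that to stay mostly bonded. An unusually favourable pair might manage it, but engineered surface pairs usually fall short. So we are probably comparing two untethered enzymes, which would agree whether or not catalysis needs the subunits to separate. Substrate-free controls can't reveal this, and all three preparations would suffer equally.

The student may therefore conclude only that the cysteine substitutions, probably in reduced form, barely affect the kinetics. The need for subunit movement remains untested. We should dialyse and assay both proteins without reductant, then confirm near-complete crosslinking in the actual assay samples by nonreducing SDS-PAGE, blocking free thiols with N-ethylmaleimide before denaturation. A deliberately reduced portion of the variant supplies the matched control. If the verified tethered enzyme still agrees within 10%, we can say that the measured steps need no separation larger than those tethers allow.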